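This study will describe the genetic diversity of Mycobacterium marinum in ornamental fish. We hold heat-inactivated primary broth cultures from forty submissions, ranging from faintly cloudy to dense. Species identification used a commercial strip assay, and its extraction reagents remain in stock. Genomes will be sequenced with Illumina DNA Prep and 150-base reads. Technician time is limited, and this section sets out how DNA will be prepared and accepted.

We will evaluate the stocked GenoLyse kit before committing to day-long CTAB extractions. Excluding it because alkali denatures DNA would be premature, since purified extracts from tuberculosis cultures can support tagmentation and give comparable sequence. That evidence is narrow and does not cover M. marinum, so we will first split sparse and dense cultures between both methods.

Saline-washed, DNase-treated cells will be lysed with the 95°C step extended to ten minutes, then spun at 21,000 × g for ten minutes. We will combine 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. After an hour at −20°C and a ten-minute spin at 4°C, pellets will be washed with 70% ethanol, dried, dissolved in 20 µL of water and cleaned with 20 µL of AMPure XP beads.

Yield will not determine acceptance, because an incompatible reagent can leave abundant but unusable DNA. We will screen by PCR for a roughly 600 bp mycobacterial target, then adopt the kit only if library concentration, fragment size, mapping and depth are comparable to CTAB.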